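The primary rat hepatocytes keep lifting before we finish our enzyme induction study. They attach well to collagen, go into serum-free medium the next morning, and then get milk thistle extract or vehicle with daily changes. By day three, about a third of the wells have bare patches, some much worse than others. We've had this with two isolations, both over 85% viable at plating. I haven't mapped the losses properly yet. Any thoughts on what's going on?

I'd suspect the medium changes first, acting on a monolayer whose grip is weakening after a few days without serum. Patchy losses that vary between wells fit aspiration damage, a pipette jet or brief drying. Change only a few wells at a time, leave a little liquid behind, and run warm medium slowly down the wall, using a hand pipette instead of vacuum.

Next is the matrix and medium. Rat hepatocytes on plain collagen often deteriorate by about day three, even from good isolations. An overlay of Matrigel at about 0.25 mg/mL in ice-cold medium, added when you go serum-free, usually helps both attachment and induction responses. Check that the medium contains ITS and about 100 nM dexamethasone, keeping the latter low because higher concentrations induce CYP3A. Uneven coating or overseeding can also make sheets peel, so try commercially coated plates and aim for a just-confluent layer, washing off unattached cells after two to four hours.

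The third possibility is toxicity from the extract or vehicle. Keep DMSO at or below 0.1% in every well, and look for precipitate, since silymarin is poorly soluble in medium. If the top dose precipitates, cells may be exposed to less than you intended, so healthy wells there don't necessarily clear the lower doses.

Mapping will separate these fastest, so score any plates or images you still have by treatment, position and feeding order. Bare patches at the same spot in each well implicate pipetting, and losses in the last wells refilled suggest drying. Outer wells point to evaporation, sheets curling at the edges to matrix or density, and losses clustered at any dose to the extract. Photographs just before and after one change will show whether the change itself removes cells.

With the next isolation, I'd use gentle changes throughout and compare overlay with no overlay, each with untreated wells, vehicle and every dose you plan to use. If they still lift, dose for 48 hours and read mRNA, which is usually long enough to see induction. Don't trust activity figures from the patchy wells without normalising to the cells remaining.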